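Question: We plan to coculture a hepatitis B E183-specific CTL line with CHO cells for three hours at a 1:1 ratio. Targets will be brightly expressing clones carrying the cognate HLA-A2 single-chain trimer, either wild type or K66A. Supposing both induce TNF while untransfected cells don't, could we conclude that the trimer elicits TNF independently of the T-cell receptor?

Best answer: That inference treats a hindered interaction as a missing one. Hindered systems often keep some capacity, which a strong stimulus can expose. Fibroblasts whose damage sensor p53 is restrained by viral large T protein still induce its target genes under severe DNA damage, probably because enough p53 escapes.

Your dense trimer is the strong stimulus, and sensitive CTL probably need little remaining recognition. You would be calling a receptor-driven response receptor-independent.

So, no. K66A leaves this line responsive, as do several other helix mutations. It can also lower surface expression despite peptide tethering. Use V152E, which silences this line and an unrelated TCR. Choose clones as bright as wild type, and confirm that TNF, IFN-γ and CD107a all match the untransfected wells.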